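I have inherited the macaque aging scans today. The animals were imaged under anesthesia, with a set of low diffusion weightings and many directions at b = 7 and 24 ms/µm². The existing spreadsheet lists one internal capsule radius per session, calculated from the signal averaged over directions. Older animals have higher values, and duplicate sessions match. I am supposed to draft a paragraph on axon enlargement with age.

What else could enlarge that number? Astrocyte or oligodendrocyte processes might, and they would be there at both sessions. I need a test that the single-cylinder model could actually fail.

The same shells offer a second radius, which must equal the first if only axons contribute. I'll fit sixth-order harmonics under Rician noise and keep the normalized norms at orders zero (spherical mean, SM) and two (spherical variance, SV). I'll pool coherent voxels until SNR reaches about 100.

Then I need r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀), evaluated for both √b·SM and b^(3/2)·SV/(2bD∥ − 3) as y. The low shells supply axial diffusivity D∥, and I'll take D₀ as 2.5 µm²/ms.

Should the radii separate, I'll examine D∥ first, then noise and dispersion. I mustn't simply adopt SV as the clean answer. It loses cell bodies but keeps thick branches, which tend to lift it too, although less than SM.

An unexplained gap means my paragraph describes two effective MR radii. Blaming glia would still need stained tissue, and even matching radii wouldn't prove axonal growth.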